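To get a growth signal to blood stem cells in a dish, researchers can mount it on tiny disks of fat and protein. The catch is that bare disks can make the mouse cells multiply too, and nobody knows how. Measured against plain buffer, the passenger collects the credit for its vehicle's work.

Enzyme researchers face a similar trap. One reaction that builds chains of the protein tag ubiquitin stops when a carrier protein is withheld, apparently proving that the carrier hands over the tag. Yet a version incapable of holding it can keep the reaction going. In both cases, removing an entire ingredient tests more than its advertised talent.

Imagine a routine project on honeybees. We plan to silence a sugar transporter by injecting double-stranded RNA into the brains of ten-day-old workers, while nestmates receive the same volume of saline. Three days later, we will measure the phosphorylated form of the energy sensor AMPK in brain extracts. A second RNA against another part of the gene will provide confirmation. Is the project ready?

Once again, the control is missing a whole ingredient, and anything that such material does will be mistaken for precision. Saline accounts for the needle. But the RNA, like the disk or the carrier, is physically present whether or not it performs its task. Both RNAs might disturb AMPK, and their agreement would make an innocent transporter look responsible.

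Fruit flies give reason to check. Making their neurons produce a hairpin-shaped silencing RNA can double or triple phosphorylated AMPK in the head, even when it targets no fly gene. The evidence is thin, and injected bees may behave differently. Before starting, add nestmates given RNA that matches no bee gene, at the same length, dose and timing. Process every group together, and attribute to the transporter only the difference between the silenced bees and those given the irrelevant RNA.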